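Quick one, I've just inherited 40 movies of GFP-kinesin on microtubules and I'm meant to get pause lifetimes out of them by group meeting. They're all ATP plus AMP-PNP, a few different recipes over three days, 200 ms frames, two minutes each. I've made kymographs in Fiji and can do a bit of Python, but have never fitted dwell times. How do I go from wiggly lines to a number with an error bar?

Trace the runs, time the pauses, and fit an exponential for each recipe separately. First make a spreadsheet of movie, day, ATP and AMP-PNP concentrations, and laser settings, because careless pooling is the easiest way to get a wrong number.

In Fiji, trace each isolated moving motor with the segmented line tool, clicking at every change of slope, and export the coordinates. Call a pause anything that moves less than about one pixel for at least 1 second, which is five frames. Require movement beforehand, to exclude stuck motors. Record each pause's duration, movie and ending: the motor resumed, the spot vanished, or the movie stopped. Aim for 100 pauses per recipe, starting with the best-sampled one.

Pauses that end by vanishing or with the movie are censored, meaning you only know that resuming would have taken at least that long. Subtract your 1 second cutoff from every duration, add them all up, and divide by the number that resumed. That is the maximum likelihood lifetime, with no histogram needed. In Python it is tau = (durations - 1.0).sum() / resumed.sum(). This treats vanishing as bleaching, so if paused motors vanish much faster than stuck ones bleach, report that detachment rate too.

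For the error bar, resample whole movies with replacement 1,000 times, recalculate, and take the 2.5th and 97.5th percentiles. With only a few movies per recipe, resample motors instead. Expect roughly plus or minus 20% for 100 completed pauses.

Check the fit by plotting a Kaplan-Meier curve, using the lifelines package, on a log y axis. A straight line supports one lifetime, while a clear bend calls for two exponentials or simply the median for now. Also confirm that a 2 second cutoff gives a similar answer.

For the meeting, show one annotated kymograph, the survival curves, and lifetime against AMP-PNP:ATP ratio, colored by day. More analog should mainly make pauses more frequent. If they also lengthen, neighboring pauses may be merging, so quote the lowest ratio.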